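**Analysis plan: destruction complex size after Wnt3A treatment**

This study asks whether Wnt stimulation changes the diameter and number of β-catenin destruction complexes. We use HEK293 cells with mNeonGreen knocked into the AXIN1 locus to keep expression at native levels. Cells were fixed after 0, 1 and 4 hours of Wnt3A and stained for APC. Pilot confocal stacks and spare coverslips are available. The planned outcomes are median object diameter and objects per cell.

**Object classification.** Native expression does not exclude artificial puncta. Adenoviral E1B-55k in HEK293 draws AXIN1, APC, DVL2 and tankyrase into usually one perinuclear aggregate of 1–4 µm, which would inflate diameters. Because reports differ between laboratories, we will first count these bodies in our clone by co-staining E1B-55k. Objects overlapping its hole-filled 3D mask will be tabulated separately, and neither size nor position will decide their class.

**Confirmation.** We will accept a Wnt3A effect only if it holds after E1B-55k depletion with two independent siRNAs and in an unrelated, E1B-55k-negative line.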